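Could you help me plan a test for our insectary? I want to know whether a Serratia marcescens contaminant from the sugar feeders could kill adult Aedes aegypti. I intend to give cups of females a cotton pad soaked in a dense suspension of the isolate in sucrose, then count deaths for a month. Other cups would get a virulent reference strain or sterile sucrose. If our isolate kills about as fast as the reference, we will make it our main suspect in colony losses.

Double your cups. For all three treatments, give half the cups a separate source of drinking water and leave the rest with the pad alone.

Aedes aegypti females on dense S. marcescens survive longer when they also have water, and the benefit can be days for one strain but nearly two weeks for another. Your isolate might therefore resemble the reference in one setup and look mild in the other. Pads alone would conceal that.

Report the two comparisons separately, and keep the isolate on your suspect list if it shortens life relative to the matching sucrose control in either.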